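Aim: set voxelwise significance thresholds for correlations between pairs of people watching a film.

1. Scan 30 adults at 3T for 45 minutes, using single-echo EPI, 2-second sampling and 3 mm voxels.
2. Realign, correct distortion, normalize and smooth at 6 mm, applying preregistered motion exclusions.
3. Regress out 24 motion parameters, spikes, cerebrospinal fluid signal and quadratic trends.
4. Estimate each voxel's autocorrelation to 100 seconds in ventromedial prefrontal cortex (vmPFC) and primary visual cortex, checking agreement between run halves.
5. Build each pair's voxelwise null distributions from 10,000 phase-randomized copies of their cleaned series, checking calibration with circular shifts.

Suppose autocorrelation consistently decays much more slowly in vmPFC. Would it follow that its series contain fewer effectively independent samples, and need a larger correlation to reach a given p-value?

What sets the threshold is how widely correlations scatter when two series have no consistent temporal alignment. That variance is approximately the sum, across positive and negative lags, of the product of their autocorrelations, divided by the number of time points. If both people have more persistent autocorrelation in vmPFC, the sum grows and the null widens. As a rough illustration with your 1,350 volumes, exponential decay with a lag-one value of 0.5 gives about 800 effective samples, whereas 0.8 gives about 300. The two-sided five percent threshold rises from roughly 0.07 to 0.11.

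One possible objection is that vmPFC suffers from susceptibility dropout in single-echo EPI, so its slow fluctuations might reflect breathing or residual motion. That would matter if you were claiming longer neural integration times. Your inference concerns the measured series, however, and autocorrelation reduces their effective sample size whatever its origin. The same reasoning covers regional differences in the hemodynamic response. Nuisance regression also alters autocorrelation, but you build the nulls from the cleaned series, so its effect on their spectra is included.

Another concern is that phase randomization assumes reasonably stationary signals, while films contain abrupt events and changing scenes. Your comparison of run halves checks for broad instability, and circular shifts preserve local bursts and amplitude distributions, providing a useful check on calibration. Dependence beyond 100 seconds is not lost either, because the surrogates retain the full power spectrum. Finally, a slow series paired with a fast one would incur a smaller penalty, but you specify a consistent regional difference and construct each pair's null separately.

Yes, it would follow that the vmPFC series contain fewer effectively independent samples and need a larger correlation to reach the same p-value, with the size of the increase given by each pair's null. I am confident in that reading and see little risk of it misleading you under the checks described, so I would go ahead as planned.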